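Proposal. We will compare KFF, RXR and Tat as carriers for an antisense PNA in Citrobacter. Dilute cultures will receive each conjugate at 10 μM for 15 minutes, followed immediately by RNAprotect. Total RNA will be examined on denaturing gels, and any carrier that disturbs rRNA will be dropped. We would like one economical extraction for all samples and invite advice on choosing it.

Review. RNA decay during harvest is the obvious risk with so short an exposure, but immediate stabilisation addresses it. I am more concerned about asking one procedure to be neutral toward several chemically different treatments. Each may affect sample preparation in its own way, so identical handling does not guarantee a fair comparison.

Your rejection rule depends on rRNA bands, which are vulnerable in just this way. Salmonella exposed to 10 μM Tat-PNA gives conspicuously shifted 23S and 16S bands when lysed in hot formamide, a tempting economical choice. Columns do not cure this, yet the same columns give normal bands after lysozyme. The effect is unexplained and has not been reported for free Tat or for 5 μM KFF and RXR conjugates. Your species and doses may behave differently, but you risk discarding a useful carrier because of how you opened the cells.

I recommend starting with enzymatic lysis. Incubate pellets in TE, pH 8.0, with 0.5 mg/mL lysozyme for five minutes at room temperature. Add 3.5 volumes of RLT, then 1.5 times the resulting volume of absolute ethanol, and purify on miRNeasy columns.

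Please validate this on cells treated with every intact conjugate, including scrambled versions. Neither a free peptide nor another carrier is an adequate substitute. Treated and untreated bands should align. Wherever they do not, split that treated culture between two lysis methods, keeping the columns constant, before rejecting the carrier.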